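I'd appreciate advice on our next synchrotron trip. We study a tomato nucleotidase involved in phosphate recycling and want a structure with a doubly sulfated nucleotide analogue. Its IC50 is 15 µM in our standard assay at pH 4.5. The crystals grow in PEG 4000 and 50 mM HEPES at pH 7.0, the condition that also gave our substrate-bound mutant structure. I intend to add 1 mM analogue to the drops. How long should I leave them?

Your assay and your crystals are 2.5 pH units apart. Across that gap, a charged analogue can weaken about a hundredfold and give no density, even where substrate binds. This isn't established for your enzyme, so first measure IC50 from pH 7.0 down to 3.0 at constant substrate concentration.

Prepare a fresh soak wherever inhibition is strongest and the crystals remain intact. Use around 0.6 M buffer to overwhelm carried-over HEPES, and almost as much analogue as will dissolve. Start with 10–25 minutes, then cryoprotect without altering the pH, buffer or analogue level.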